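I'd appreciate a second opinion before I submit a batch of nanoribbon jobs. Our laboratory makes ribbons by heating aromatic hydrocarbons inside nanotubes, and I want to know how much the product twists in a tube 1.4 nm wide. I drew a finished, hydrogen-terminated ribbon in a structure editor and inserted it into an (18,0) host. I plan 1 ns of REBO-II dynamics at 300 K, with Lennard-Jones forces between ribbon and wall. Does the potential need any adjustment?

Most people would start with stock REBO-II, and so should you. Adjustment matters when you grow a ribbon from hydrocarbons during a short, hot simulation. There, a C–H bond of roughly 3.8 eV lets molecules join, while much weaker bonds leave bare edges that curl.

Your ribbon is already built, so there is no fusion for hydrogen to obstruct. Minimize it, equilibrate at 300 K, and run your nanosecond. Then measure how the direction across the ribbon rotates along the tube axis, and compare the two halves of the trajectory to check convergence.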